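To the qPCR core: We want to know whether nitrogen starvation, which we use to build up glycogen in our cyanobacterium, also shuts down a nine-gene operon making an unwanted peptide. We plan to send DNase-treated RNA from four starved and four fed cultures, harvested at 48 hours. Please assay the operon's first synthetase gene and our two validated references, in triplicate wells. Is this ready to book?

Thank you for the details. Your question concerns nine genes, while your order covers one of them. Whenever one member reports for a group, the answer depends on the members moving together, and being transcribed together doesn't guarantee that. Transcription may start or stop partway along an operon, and some stretches of RNA may outlast others.

In a nitrogen-starved cyanobacterium, synthesis genes can fall while tailoring and transport genes rise and others show no detectable change. The evidence is narrow and the mechanism untested, but the risk to you is direct. If your synthetase stays level while its neighbors drop, you would report that starvation leaves the operon alone. If it drops while they rise, you would announce a general shutdown.

A result from that gene would describe that gene only, so please expand the order to one amplicon inside each of the nine. Harvest starved and fed cultures at the same hour daily, from nitrogen removal through your usual endpoint. From those same samples, measure peptide per cell and a stress indicator such as pigment loss. We will return a separate time course, with confidence intervals, for each gene. Call it a shutdown only if they fall together, and otherwise report them individually, noting which follow the peptide.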